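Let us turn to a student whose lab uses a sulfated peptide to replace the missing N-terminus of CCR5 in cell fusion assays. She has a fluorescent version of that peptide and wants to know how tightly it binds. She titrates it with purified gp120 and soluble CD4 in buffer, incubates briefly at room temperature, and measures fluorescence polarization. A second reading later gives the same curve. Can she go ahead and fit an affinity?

Yes, she can. Recall when a long preincubation matters. In fusion rescue, peptide-bound Env appears to need hours to engage truncated CCR5, so we keep peptide present throughout two hours near 27°C before warming. Now look at her wells. They contain no truncated receptor, so that slow step cannot occur. She is watching only the quick binding event, and her stable readings support equilibrium. She should fit the ordinary binding curve, accounting for nonspecific signal and any ligand depletion, and report the labeled peptide's dissociation constant at room temperature.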